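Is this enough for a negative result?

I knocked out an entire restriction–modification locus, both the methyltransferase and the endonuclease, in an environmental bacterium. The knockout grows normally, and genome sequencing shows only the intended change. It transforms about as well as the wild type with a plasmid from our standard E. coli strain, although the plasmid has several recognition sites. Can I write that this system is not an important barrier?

So far you can write that net transformation was unchanged and the system's contribution is undetermined.

Your comparison assumes that all other barriers are equal in the two strains. However, removing a methyltransferase can derepress a methylation-dependent (Type IV) nuclease, which may attack marks on your plasmid, such as those from E. coli Dcm. One strong barrier could have replaced another. This needs no extra mutation and spares a chromosome lacking the targeted mark, so sequencing and growth cannot exclude it. Nobody knows how common it is, but you can check your strain.

1. Most importantly, inactivate the endonuclease alone, keeping methylation intact.

2. Isolate the same plasmid from E. coli, the wild type and your full knockout. Transform all three recipients with each preparation. Plasmid from methylation-deficient E. coli is a helpful extra.

3. With unprotected plasmid, divide transformants per microgram in the endonuclease-only mutant by those in the wild type. This is fold restriction. Calculate its interval on log efficiencies. Wild-type-derived plasmid should give a ratio near one.

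4. Compare sources within the full knockout. If its own plasmid works much better than the wild type's, suspect methylation-dependent restriction. Pass the successful plasmid back through E. coli. Losing the advantage points to modification rather than plasmid mutation.

5. Express the methyltransferase alone in the full knockout while growing competent cells, with an empty-vector control. If it represses a second barrier, methylated plasmid should transform better, while the knockout's own plasmid is unaffected.

6. If those tests are positive, compare transcriptomes under the same conditions and search the whole genome for upregulated nucleases. Deleting the right candidate in the knockout should erase the source effect. Promoter reporters with and without an intact methylation site test whether repression is direct.

Claim weak restriction only if step 3 gives a ratio tightly around one with unprotected DNA. If both mutants behave alike across sources, your original comparison was adequate.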